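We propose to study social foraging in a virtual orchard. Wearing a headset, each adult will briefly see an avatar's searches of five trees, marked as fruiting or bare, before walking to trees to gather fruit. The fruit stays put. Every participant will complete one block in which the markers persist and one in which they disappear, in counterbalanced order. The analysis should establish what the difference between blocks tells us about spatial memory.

**Design and scoring.** Both blocks will share timing and instructions, with each count of fruiting trees from zero to five equally frequent. Fruiting trees passed over and bare trees revisited will be separate outcomes.

**First analysis.** Within each block, we will label a participant a habitual copier if they visit exactly the avatar's trees on at least half the trials that include a bare one. We will then compare the blocks' copier proportions.

**Rationale.** On timed grid tasks, hiding a brief demonstration leaves around one adult in seven routinely reproducing all of it, unsuccessful choices included. A block mean would disguise such people as a general memory decline, even though they recall every location. Their frequency in a headset task needs measuring here.

**Reporting.** The count will not tell us whether copying arises from an altered goal or from memory strain, so nobody will be excluded for it. With few copiers in both blocks, we will give means by error type without equating the gap with forgetting. With many in either, we will present subgroup and whole-sample results together.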